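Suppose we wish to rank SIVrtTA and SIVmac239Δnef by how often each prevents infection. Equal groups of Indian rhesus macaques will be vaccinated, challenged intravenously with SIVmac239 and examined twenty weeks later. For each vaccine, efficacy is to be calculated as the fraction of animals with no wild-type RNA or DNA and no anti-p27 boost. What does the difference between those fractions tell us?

An animal tests negative if it escapes infection or contains it below detection. Call those fractions S and C. We observe S + C, so the difference between vaccines reflects prevention only if C is equal for both.

Detecting C requires a lasting mark of something only the challenge virus makes, which suggests Nef. Node CD8+ cells do respond to it among apparently protected animals, probably through such contained infection.

Hence stimulate mesenteric node cells for 14 hours with challenge-specific Nef 15-mers (overlap 11, 5 µg/ml). For each combination of IFN-γ, TNF-α, IL-2 and IL-17, require a CD8+ frequency above 0.01% after medium-only subtraction. Also stain spleen with KK77 for wild-type Nef. Protected SIVrtTA recipients can stain while SIVmac239Δnef recipients look uninfected, but that contrast is too anecdotal to rank them.

Any signal may include vaccine-related background, so each vaccine needs its own time-matched unchallenged group, read blind with naive and infected controls. Discount assays that react similarly without challenge.

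Rank the vaccines on protection from overt infection, and report challenge-dependent traces separately as probable controlled or cleared infection.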